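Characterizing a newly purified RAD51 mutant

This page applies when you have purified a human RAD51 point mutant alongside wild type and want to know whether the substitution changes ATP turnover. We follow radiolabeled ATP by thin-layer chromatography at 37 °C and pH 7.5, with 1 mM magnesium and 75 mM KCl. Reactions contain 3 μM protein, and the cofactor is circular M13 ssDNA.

1. Center the experiment on 9 μM nucleotides, because each protomer covers three. Adding DNA generously to ensure binding pushes wild type past its optimum and can erase a nearly twofold difference.

2. Assay both proteins with 1 mM ATP at 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides. This step matters most, since a mutant can only be called normal against wild type near its peak.

3. Compare the maxima. A lower peak in the same position, unrescued by extra DNA, argues against weak binding. A later peak suggests poor binding or assembly, so recheck protein concentrations, measure binding independently and show the complete curves.

4. Record absolute rates with fold stimulation, because high DNA-free activity distorts that ratio.

5. At the shared optimum, vary ATP from 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]) with [E] = 3 μM, because saturating ATP alone conceals Km changes.

6. Assay strand exchange separately, since slow hydrolysis can leave it intact.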